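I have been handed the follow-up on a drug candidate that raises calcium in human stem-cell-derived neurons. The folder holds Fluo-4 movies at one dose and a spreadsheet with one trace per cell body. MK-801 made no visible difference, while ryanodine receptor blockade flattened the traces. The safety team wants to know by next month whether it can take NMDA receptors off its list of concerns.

I cannot clear those receptors from this spreadsheet. Store-rich somata can behave this way while substantial NMDA receptor influx occurs, probably in neurites. The evidence for that is narrow, so I need to check it in these human cells.

What would settle it is uptake. I will give ⁴⁵Ca with the drug for ten minutes, wash in ice-cold calcium-free buffer with 2 mM EGTA, lyse, and count. I need vehicle and several doses, each alone, with MK-801, with store blockers, and with both. I will start MK-801 at 0.5 µM and verify it against glutamate. Because blockers move the baseline, my fractional block is 1 − (drug with blocker − blocker alone)/(drug − vehicle).

I also want to see where calcium rises. I will image the same conditions with separate masks for somata, neurites, and all cellular area, confirm that each responds to NMDA, and read them near one and five minutes.

If MK-801 suppresses evoked uptake, the receptors stay on the list, even if activation is indirect. Meanwhile, I will report their role as unresolved.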